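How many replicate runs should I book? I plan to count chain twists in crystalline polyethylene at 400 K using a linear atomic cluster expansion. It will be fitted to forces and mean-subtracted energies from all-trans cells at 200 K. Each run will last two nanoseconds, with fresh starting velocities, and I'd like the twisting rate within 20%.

Before counting runs, notice that they all inherit one imposed number. Errors in a fixed assumption get passed to the fitted quantities, and repetition cannot average them out. Freezing a rough family tree of cells, for instance, can inflate their estimated growth, possibly because division dates shift to accommodate misplaced relatives.

Your imposed number makes separated atoms as stable as the crystal, since the interaction terms vanish at long range. In small molecules this can turn unsampled torsional barriers into drops, probably because no binding well is fitted. I suspect the same for your chains, in which case every replicate would twist too readily.

So schedule a refit first, because the energy reference can change even nonreactive motion. Fix the one-body terms to isolated carbon and hydrogen energies, computed in their ground spin states with your training settings. Allow no intercept, and tolerate slightly higher test errors. Check a chain-twisting scan and some 400 K snapshots against the reference method, then let the scatter among pilot runs set your booking.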